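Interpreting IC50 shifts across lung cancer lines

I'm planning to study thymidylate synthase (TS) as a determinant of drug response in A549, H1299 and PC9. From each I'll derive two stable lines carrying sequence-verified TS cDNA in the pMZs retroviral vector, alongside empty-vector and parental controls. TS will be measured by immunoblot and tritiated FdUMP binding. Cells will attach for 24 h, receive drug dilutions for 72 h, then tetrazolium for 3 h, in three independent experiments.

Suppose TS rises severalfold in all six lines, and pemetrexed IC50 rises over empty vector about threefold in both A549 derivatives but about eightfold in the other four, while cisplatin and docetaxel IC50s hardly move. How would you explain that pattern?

Pemetrexed polyglutamates inhibit TS, so extra enzyme requires more drug to push thymidylate synthesis below what growth needs. As a rough illustration, if growth falters at half the original activity, fivefold more TS raises the required inhibition from 50% to 90%, needing about ninefold more free inhibitor. Doubling TS needs about threefold more. Modest differences in expression can therefore span the observed shifts.

Transduction or selection could alter sensitivity independently of TS. However, this would have to produce at least threefold resistance in all six derivatives relative to empty vector, while sparing cisplatin and docetaxel responses. Insertion effects or general growth changes are unlikely to do that.

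Protection can also saturate, because higher pemetrexed concentrations inhibit other folate enzymes, including GARFT in purine synthesis. That ceiling could differ between backgrounds and limit the A549 shift, without undermining the role of TS.

The pattern is best explained by increased TS causing selective pemetrexed resistance in all three backgrounds. The smaller A549 shift probably reflects a smaller proportional gain in functional TS or different folate and drug metabolism. Plotting IC50 against FdUMP binding, both relative to empty vector, would help separate these: a common curve would favour TS dosage alone.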